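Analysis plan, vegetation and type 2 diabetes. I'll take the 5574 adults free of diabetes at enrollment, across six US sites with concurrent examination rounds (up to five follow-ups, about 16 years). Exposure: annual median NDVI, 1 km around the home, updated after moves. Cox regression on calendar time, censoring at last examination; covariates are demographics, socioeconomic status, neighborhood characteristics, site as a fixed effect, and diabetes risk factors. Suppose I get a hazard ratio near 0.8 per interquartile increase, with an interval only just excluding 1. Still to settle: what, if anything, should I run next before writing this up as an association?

Picture one of your participants. She lives amid some level of greenery, perhaps moves, and drifts across the diabetes threshold, often unnoticed until her next examination. Her recorded onset is therefore late, and occasionally attached to a new address. To create your association, that delay or those moves would have to track greenness within sites. With a shared examination schedule, slight blurring is much more likely.

She also enters risk sets with people from other cities, and your fixed effect assumes their baseline hazards stay proportional to hers. Could differing time courses distort the estimate? They would need to diverge substantially and line up with changes in site greenness or cohort composition. The fixed effect already absorbs stable differences between cities, and concurrent rounds on a calendar time scale put the bursts of diagnoses at about the same times everywhere. I would expect stratifying by site to give nearly the same hazard ratio. It might nudge a borderline interval across 1, but that would hardly change the evidence.

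Nothing further needs running first beyond your usual model diagnostics. Write it up as roughly 20% lower diabetes hazard per interquartile increase in NDVI, adjusted for site, noting that the interval allows a very small association and that residual confounding remains possible.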